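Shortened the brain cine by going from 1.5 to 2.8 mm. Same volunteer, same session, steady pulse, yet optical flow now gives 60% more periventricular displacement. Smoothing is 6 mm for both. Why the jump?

The likeliest cause is the voxel size itself. Optical flow, at least the phase-based kind, can inflate displacement above about 1.8 mm, and partial volume with CSF is the suspected but unproven reason. At 2.8 mm each voxel holds about 6.5 times the volume, so more periventricular voxels mix tissue with bright, pulsating fluid, and those intensity changes can be read as motion. Matching the 6 mm smoothing can't undo that mixing. Keeping your region 5 to 6 mm from the ventricular wall should reduce it.

Next, check for settings defined in voxels. Derivative kernels, pyramid levels and regularisation can reach nearly twice as far on the coarse grid, pulling in ventricular motion. Resampling both scans to one grid fixes that part. Also confirm that each uses its own voxel size for conversion and that the true temporal resolution stayed the same, although either problem would affect deep tissue too.

The quickest test is to reduce the 1.5 mm scan to 2.8 mm by cropping k-space and rerun it. If the jump appears, resolution is responsible. Interpolate that version back to 1.5 mm and run it again, and whatever excess disappears came from the processing grid. If there's no jump, compare segments, view sharing and acceleration between the protocols.

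If you need values right beside the ventricles, stay at 1.5 mm and save time with a smaller slab, or try 1.8 mm and check that it agrees with 1.5 mm within your scan-rescan variability. Don't pool the 1.5 and 2.8 mm data or apply one correction factor, since the bias can depend on location.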